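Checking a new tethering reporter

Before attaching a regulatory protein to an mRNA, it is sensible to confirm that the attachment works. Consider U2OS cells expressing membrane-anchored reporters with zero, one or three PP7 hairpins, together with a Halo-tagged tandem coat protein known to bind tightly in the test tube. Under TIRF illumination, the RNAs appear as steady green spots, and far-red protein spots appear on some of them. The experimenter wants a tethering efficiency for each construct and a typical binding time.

In a living cell, a hairpin hosts a succession of coat proteins, each staying only a few seconds. Requiring long, unbroken colocalisation therefore rejects working reporters, however tight the binding in vitro.

Score efficiency by visits. Label with about 100 nM Halo ligand, then expose protein for 500 ms and RNA for 300 ms every 2 s for 5 min. Accept any RNA with at least one visit lasting 8 s or more, using cells with over 15 RNAs. Expect almost no positives without hairpins, about half with one, and roughly four in five with three. These fractions do not describe time occupied.

Binding time needs its own recording, since a cutoff T keeps only exp(−T/τ) of visits of mean length τ, here about a tenth. Use the single hairpin, because visits to three can overlap. Take 100 ms exposures at intervals near τ/10, with 1 nM ligand, and fit the on-times with minimal gap bridging, allowing for missed short events and truncation. A vanishing spot usually marks dissociation. Confirm this for your construct by checking that stronger illumination hardly shortens visits while a weaker hairpin does.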